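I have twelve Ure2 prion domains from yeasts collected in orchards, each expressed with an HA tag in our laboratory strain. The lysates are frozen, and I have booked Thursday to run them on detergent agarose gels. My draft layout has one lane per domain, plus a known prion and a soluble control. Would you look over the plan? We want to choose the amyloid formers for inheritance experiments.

Double the lanes. Divide each lysate in 1% SDS buffer, boil one half for 7 minutes, and load it beside the unheated half. Either treatment alone can lose candidates, because heat dissolves some amyloids while others need it to get into the gel.

Once you see that boiling dissolved your known prion, shortlist every domain with a polymer smear in either half. Keep those whose smears persist or first appear after heating. Such behavior is documented only thinly, in a Sup35 ortholog, so check your shortlist with thioflavin T.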